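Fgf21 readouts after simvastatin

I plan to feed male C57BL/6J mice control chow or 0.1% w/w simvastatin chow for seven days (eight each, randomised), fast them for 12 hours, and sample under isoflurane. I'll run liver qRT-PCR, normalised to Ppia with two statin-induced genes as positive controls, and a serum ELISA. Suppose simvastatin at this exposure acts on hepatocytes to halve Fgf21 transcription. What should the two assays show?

Reading transcription from tissue mRNA and serum protein works best for a short-lived hormone that comes from one organ and is secreted as it is made. Mouse FGF21 fits well. Hepatocytes supply nearly all of the circulating protein during fasting, there is no large stored pool, and both message and protein turn over within hours or less. Seven days is ample for both to follow a change in transcription.

I did wonder whether fasting could mask the effect, since it induces Fgf21 through PPARα. However, both groups get the same fast, so a proportional reduction is preserved, and the higher baseline helps keep a halved concentration within range of a mouse ELISA. Poor intake of the drug chow could induce Fgf21 selectively, but it would have to double expression to cancel your effect. That seems unlikely without a drop in intake or weight that you would notice.

Normalisation also assumes that Ppia stays steady. It is not part of the sterol-responsive programme, and it would have to halve as well to hide the change, which is implausible here.

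You should see liver Fgf21 mRNA at about 50% of control, a normalised Ct about one cycle later, with serum FGF21 also falling to roughly half, though less precisely. Your positive controls, if they are SREBP-2 targets such as Hmgcr and Pcsk9, should rise.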